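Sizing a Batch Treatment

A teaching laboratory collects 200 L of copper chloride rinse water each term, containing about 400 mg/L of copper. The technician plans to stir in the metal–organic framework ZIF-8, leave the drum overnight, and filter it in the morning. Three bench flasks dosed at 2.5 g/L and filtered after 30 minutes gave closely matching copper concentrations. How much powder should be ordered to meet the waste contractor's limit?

Most people would divide the copper to be removed by the 30-minute uptake, assuming that a night's contact adds a safety margin. However, ZIF-8 can capture copper quickly and then release some, probably because binding is weak and the framework collapses. Under conditions like these, final uptake can be a fifth to a quarter lower, which may leave twice as much dissolved copper or more. Neither matching replicates nor excess powder rules this out. Results differ between laboratories, so test your own material before ordering.

1. Using the real rinse water, sample replicate flasks at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, then at 6 and 24 hours. Filter promptly.
2. Calculate uptake as q = (C₀ − Cₜ)V/m, using the initial and current concentrations, solution volume and initial sorbent mass. The copper supplied per gram, C₀V/m, is only a ceiling.
3. Plot concentration against time before fitting. A minimum followed by a rise beyond replicate scatter indicates release.
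4. Take equilibrium uptake from several successive late points that agree within error. Record any peak separately as transient.
5. If uptake falls, distrust the pseudo-second-order fit, t/q = 1/(kqₑ²) + t/qₑ, with rate constant k and equilibrium uptake qₑ. It describes only rising uptake, and curvature in t/q against t is a warning.
6. Compare diffraction patterns before and after exposure, then weigh and digest the recovered solid to balance copper and zinc. If the phase has changed, the plateau belongs to the transformed material.

Now estimate the order as the required concentration drop times the drum volume, divided by the plateau uptake. An uptake one quarter lower calls for about one third more powder. Because uptake also depends on dose, repeat the time course at the proposed dose and confirm that the overnight concentration meets the limit.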